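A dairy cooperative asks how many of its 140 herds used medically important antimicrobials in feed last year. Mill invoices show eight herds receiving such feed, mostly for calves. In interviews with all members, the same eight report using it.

A herd enters this count through a mill sale or a producer's recollection. Premix bought from a veterinarian and never mentioned produces neither. Hence, herds obtaining drugs = 8 + unseen herds, and agreement cannot determine the second term. It may rival the first, though evidence on its size is sparse.

To find it, request every attending practice's prescriptions and sales for all 140 herds. Classify each prescription as filled by a mill, filled by a veterinarian or unfilled, then add each newly discovered purchaser. Until then, the supportable answer is "at least eight."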